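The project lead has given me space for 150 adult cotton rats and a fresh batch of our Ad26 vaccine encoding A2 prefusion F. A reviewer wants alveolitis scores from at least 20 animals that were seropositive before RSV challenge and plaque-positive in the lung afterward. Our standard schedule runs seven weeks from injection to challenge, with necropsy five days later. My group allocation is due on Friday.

Such animals arise when a barely established immune response meets an imperfectly matched virus. Against A2, seroconversion almost guarantees lung protection, and going up to 10⁶ pfu would mainly risk more alveolitis in every group. Against subgroup B, a solid vaccine dose still protects. So I'll book B Wash 18537 at 10⁵ pfu and also drop vaccination to between 2×10⁵ and 6×10⁵ particles, weighted toward 2×10⁵. Batches may differ, so a pilot comes first. If 40% qualify there, I'll need about 50 rats at that dose, plus a margin.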